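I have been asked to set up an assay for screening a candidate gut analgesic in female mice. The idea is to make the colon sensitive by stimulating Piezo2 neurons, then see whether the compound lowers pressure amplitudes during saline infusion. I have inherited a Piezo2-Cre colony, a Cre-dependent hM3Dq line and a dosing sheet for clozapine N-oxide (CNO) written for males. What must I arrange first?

I must not cross these lines. Females expressing hM3Dq throughout the Piezo2 lineage can suffocate at doses males tolerate, and neither lower nor intrathecal doses have offered a usable window. Instead, I will inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colonic wall of mice carrying only Piezo2-Cre, wait two months, and record before and after 2 mg/kg intraperitoneal CNO. The evidence is limited, so I will watch their breathing. I also need males as positive controls, because females may show no hypersensitivity, which would leave my analgesic nothing to reverse.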